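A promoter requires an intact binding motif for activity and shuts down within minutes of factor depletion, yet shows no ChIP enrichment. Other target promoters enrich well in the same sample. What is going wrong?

Most likely the factor does bind, and ChIP can't see it at this promoter. Even good ChIP misses occupied sites. Motif dependence and shutdown within minutes are strong evidence of direct action, while your positive controls only show that the method works at those other sites.

I'd consider these causes, roughly in order:

- The epitope is hidden by a partner or possibly, if the motif is near the start site, by the initiation machinery. Use an antibody against a different region, or a tag at the other end.
- The factor crosslinks poorly here because it binds briefly or through another protein. Try 2 mM DSG for 30 to 45 minutes before the usual 10 minutes in 1% formaldehyde, and recheck shearing afterwards.
- The fragment is being lost or poorly measured. Open promoters can be overfragmented, large complexes can pellet with the debris, and GC-rich DNA amplifies badly. Use gentler shearing and two 70 to 120 bp amplicons at or beside the motif.
- Another protein occupies the motif and depends closely on your factor. This is less likely given the speed, but a pulldown from nuclear extract with wild-type and mutant DNA would identify candidates.

Check the DNA first, since it takes only an afternoon. Compare this promoter with a working target in your input and in purified genomic DNA. Poor signal from both points to detection, whereas a deficit only in input points to chromatin preparation. If you sequenced, check the raw coverage and whether repeats or a blacklist removed the region. Another good ChIP dataset may also show the peak.

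If the DNA looks fine, run both antibodies with both fixation methods. Rescue by the new antibody suggests masking, and rescue by DSG suggests poor capture. Include depleted cells so that you can trust even modest enrichment.

Should everything stay flat, binding is still not excluded. Switch to native CUT&RUN, or to ChEC or DamID, which need neither an accessible epitope nor crosslinking. Signal that disappears when the motif is mutated would settle it. If the motif contains adjacent pyrimidines, UV footprinting also avoids both requirements, because bound protein alters pyrimidine dimer formation. Compare irradiated cells with irradiated naked DNA, and check that the footprint vanishes on depletion. Meanwhile, you can reasonably describe the promoter as a probable direct target with occupancy undetected by ChIP.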